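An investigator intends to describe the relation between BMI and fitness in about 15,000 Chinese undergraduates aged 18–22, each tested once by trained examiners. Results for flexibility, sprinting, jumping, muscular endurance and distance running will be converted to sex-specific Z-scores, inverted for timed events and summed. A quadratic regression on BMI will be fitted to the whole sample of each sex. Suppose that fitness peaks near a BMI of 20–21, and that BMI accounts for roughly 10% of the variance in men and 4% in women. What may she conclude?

If her conclusion proved wrong despite careful testing, I would look first at the curve. A quadratic forces symmetry, so a long tail of heavy students can shift its peak, even with 15,000 observations. That could plausibly move the optimum by a BMI unit or two, but it is unlikely to invent the whole pattern, since excess mass hampers running and jumping while very low mass often means little muscle. Mean scores in narrow BMI bands would check both sides.

I also wonder about pooling ages. To generate 10% of the variance, age would need to be strongly related to both BMI and fitness. Between 18 and 22, average BMI changes little relative to differences between students, so I expect adjustment to change little.

She may conclude that, in these undergraduates, composite fitness has an inverted-U association with BMI, being highest around 20–21 and lower in both thinner and heavier students. The association is stronger in men, but modest in both sexes, leaving about 90% and 96% of the variance unexplained. The peak is approximate and applies to this particular combination of tests. A single measurement does not show that changing someone's BMI would improve their fitness.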